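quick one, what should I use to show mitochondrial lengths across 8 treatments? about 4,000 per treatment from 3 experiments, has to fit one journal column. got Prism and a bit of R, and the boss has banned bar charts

Use a violin SuperPlot: one slim, pale violin per treatment, with the three experiment medians as dots on top, coloured by experiment. That shows both the distribution and the reproducibility, whereas 4,000 raw points would be a smear.

At about 85 mm wide, run the violins horizontally in eight rows with the control at the top, so the labels stay readable at 7 or 8 pt. Lengths are usually right skewed, so plot log10 values and label the axis in µm. In ggplot2, use geom_violin plus geom_point from a table of medians, and export at final size with ggsave, around 85 by 100 mm. Prism does violins too, but the overlay is fiddlier.

Look at histograms for each treatment and experiment first, because smoothing can blur fragmented and elongated populations into one bulge even at your sample size, particularly with the vioplot package's defaults. If geom_violin loses a shoulder, try adjust = 0.5 or switch to eight stacked histograms on a shared axis. If the shapes are all simple and similar, box plots with the same dots are cleaner.

Run the statistics on the experiment medians, so n is 3. Repeated measures ANOVA on the logged medians with Dunnett's test against control works if each experiment included all treatments. Give the numbers of mitochondria, cells and experiments in the legend.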